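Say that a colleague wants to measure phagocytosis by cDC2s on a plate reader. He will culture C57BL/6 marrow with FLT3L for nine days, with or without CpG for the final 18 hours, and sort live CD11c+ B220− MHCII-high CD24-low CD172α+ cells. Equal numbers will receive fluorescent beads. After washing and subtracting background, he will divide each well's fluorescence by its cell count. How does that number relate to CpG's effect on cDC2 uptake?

A specialist would notice that the sort includes neither CD115 nor CX3CR1. In these cultures, about half of the cDC2 gate can be DC-lineage precursors bearing both markers. They take up more beads than cDC2s, although they prime naive T cells poorly.

A plate reader adds up light from every cell. Treat the well as two populations, with a fraction f of precursors, each contributing a mean signal P, and the remainder cDC2s, each contributing D. The signal per cell is then:

M = fP + (1 − f)D = D + f(P − D).

He wants D. Since P exceeds D in resting cultures, M overstates it by f(P − D). When f is one half, precursors supply most of the light.

Now subtract the resting condition, 0, from the treated condition, 1:

M₁ − M₀ = (D₁ − D₀) + f₁(P₁ − D₁) − f₀(P₀ − D₀).

Eighteen hours of CpG sharply reduces the double-positive population. As f₁ approaches zero, the difference approaches (D₁ − D₀) − f₀(P₀ − D₀). The reading can therefore fall even if cDC2 uptake stays the same. Extra wells cannot remove that term, so he needs to measure D directly.

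1. At 4°C, block Fc receptors for 20 minutes, then stain for 30 with the existing panel plus CD115, CX3CR1 and CD83.
2. Draw the planned gate, and set the new boundaries with fluorescence-minus-one controls.
3. Measure f in each condition, as one half may not hold for his FLT3L source and dose.
4. Sort CD115− CX3CR1− cells, bringing f close to zero. To compare cells of like maturity, divide these into mature CD83+ and immature CD83− fractions.
5. Plate equal numbers, add beads, wash and read.

Each well now estimates D, and he should report D₁ − D₀ alongside the subset frequencies.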